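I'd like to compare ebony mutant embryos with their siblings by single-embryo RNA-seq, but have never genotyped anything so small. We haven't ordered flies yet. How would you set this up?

I'd lyse each embryo individually, genotype DNA from that lysate, and make libraries only from the ones you want. The key decision is the allele, so order a molecularly defined loss of function, with its parental strain if available. I'd choose e[11], whose roughly 500 bp deletion shows by ordinary PCR. It lacks detectable protein but still makes RNA, so low ebony counts won't identify mutants. The common e[1] can give a wild-type-sized product across its annotated insertion. Stocks may differ, so check yours before crossing.

1. Locate the deletion with overlapping amplicons and sequencing. Validate the PCR on adults of all three genotypes, then on spare embryos. Aim for distinct wild-type and mutant products of 150 to 400 bp, using a third primer inside the deletion, so that failure never looks like a genotype.
2. Backcross for five or six generations if there is no matched background. Intercross unbalanced heterozygotes, because TM3 and TM6B usually carry ebony themselves.
3. Discard a one-hour prelay, then collect for an hour on yeasted juice plates at 25°C. Age to a stage when ebony is expressed, checking modENCODE first, and expect late embryos to be most informative.
4. Dechorionate in 50% household bleach for two minutes, rinse thoroughly and stage by morphology, since small age differences can swamp genotype.
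5. Crush each embryo in about 50 µl of TRIzol, confirm that it has burst, top up to 500 µl and store at -80°C.
6. Recover RNA from the aqueous phase and DNA from the remainder, using glycogen as a carrier. Genotype with about 35 cycles and extraction blanks, and add a Y-linked PCR for sex.
7. Collect about 60 embryos over three days to get six to eight per genotype, balanced for sex. Treat the RNA with DNase, use a low-input method such as Smart-seq2, mix genotypes across batches and aim for 10 million reads each.

If DNA recovery is poor, try a low-input combined DNA and RNA kit. With cheap multiplexed libraries, you could instead sequence everything and genotype from linked, expressed SNPs, although maternal RNA confuses this in early embryos.

If heterozygous controls will do, cross heterozygous females to homozygous males, which makes half the embryos mutant.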